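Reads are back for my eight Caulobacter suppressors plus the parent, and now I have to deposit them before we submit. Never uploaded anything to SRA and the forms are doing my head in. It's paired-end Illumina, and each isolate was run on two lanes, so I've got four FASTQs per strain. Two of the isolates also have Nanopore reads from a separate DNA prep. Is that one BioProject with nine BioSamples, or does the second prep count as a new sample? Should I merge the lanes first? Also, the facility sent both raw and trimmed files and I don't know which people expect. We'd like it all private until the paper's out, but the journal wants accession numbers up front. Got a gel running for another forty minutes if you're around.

Yes, it's one BioProject with nine BioSamples. A second DNA prep of the same isolate is just another library under the same BioSample.

Upload the raw, gzipped FASTQs and don't merge the lanes. Your SRA metadata sheet needs eleven rows: nine Illumina rows with four filenames each, and two Nanopore rows, all with unique library IDs. Choose WGS, GENOMIC and RANDOM for strategy, source and selection, with paired layout for Illumina and single for Nanopore. If the Nanopore reads came in many chunks, concatenate them per isolate.

Start a new SRA submission in the NCBI Submission Portal, which creates the BioProject and BioSamples along the way. Pick the Microbe package and give each isolate its own strain name, because samples differing only in sample name or description get rejected. You'll also need a collection date and country, and can enter "not applicable" where a field doesn't fit.

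Choose release on a specified date, about a year out, which you can change later. Accessions usually arrive within a few days while the data stay private, although publishing them, even in a preprint, can trigger release. Cite the PRJNA number, and generate a reviewer link if the journal asks.

While the gel runs, start the FTP or Aspera preload and fill in the two sheets as it transfers.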